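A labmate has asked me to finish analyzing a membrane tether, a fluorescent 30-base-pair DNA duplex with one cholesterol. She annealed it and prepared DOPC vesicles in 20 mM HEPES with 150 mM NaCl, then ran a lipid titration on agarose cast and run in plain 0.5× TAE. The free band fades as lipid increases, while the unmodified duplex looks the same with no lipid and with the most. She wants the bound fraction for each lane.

Before treating band loss as anchoring, I should ask whether anything else could hold DNA on these vesicles. That worry arises with origami kept in 10–15 mM magnesium, which bridges DNA to zwitterionic headgroups. It can arise even when magnesium is only in the gel and running buffer, since the sample meets it in the wells.

Here the duplex and vesicles were made in HEPES and NaCl, and the electrophoresis used TAE alone. No divalent ions were added at any stage, so there is nothing to wash out and no reason to repeat the experiment. Reports on background binding are mixed across labs, which makes the unmodified control worth checking in any system. Hers is unchanged at the highest lipid concentration.

I will do the ordinary analysis. I will draw equal boxes around the free bands, subtract local background, and calculate 1 − I/I₀, where I is each lane's intensity and I₀ comes from the lipid-free lane. Then I will plot those values against lipid concentration and report them as cholesterol-dependent membrane association.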